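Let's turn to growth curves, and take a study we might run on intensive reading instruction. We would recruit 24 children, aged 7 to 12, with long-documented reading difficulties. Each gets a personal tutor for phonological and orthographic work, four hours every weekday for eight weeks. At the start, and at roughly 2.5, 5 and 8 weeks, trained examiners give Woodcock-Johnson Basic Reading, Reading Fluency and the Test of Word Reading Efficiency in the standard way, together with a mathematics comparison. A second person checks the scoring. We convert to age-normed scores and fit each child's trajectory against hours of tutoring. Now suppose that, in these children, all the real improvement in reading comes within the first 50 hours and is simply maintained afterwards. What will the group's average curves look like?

Let's put hours on the horizontal axis. At twenty hours a week, our visits fall at 0, 50, 100 and 160 hours, so all the real improvement lands between the first two points.

Now, what do the tests respond to? They count words and nonwords read correctly, or items finished against a clock. Familiarity could raise those counts too, so imagine that the tutoring did nothing. Would we still get a rising curve? We might gain a little from knowing the routine, especially on the timed tests. But standard administration doesn't supply the answers, and a child who has struggled for years won't learn to decode a word by briefly failing it again. We would roughly expect a point or two, perhaps three, on a scale with a standard deviation of 15. To turn our plateau into a convincing climb, practice would have to add several points at each later visit, which is unlikely. Flat mathematics scores would argue against general test familiarity, though they can't exclude practice specific to reading.

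Could the norms hide anything? If raw skill stays fixed while the children age, their standard scores slip. But our plateau lasts only five and a half weeks, so that costs roughly a point, perhaps two in the youngest, and it works against any practice gain.

So we should draw the average reading curves rising from baseline to the 50-hour visit, then running approximately flat through 100 and 160 hours, with mathematics roughly flat throughout. Averaging preserves the bend because every child has finished improving by the same visit. We won't see the shape of the rise within those first 50 hours, and we should let our fit bend there, because a single straight line would misdescribe the early gain as steady growth.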